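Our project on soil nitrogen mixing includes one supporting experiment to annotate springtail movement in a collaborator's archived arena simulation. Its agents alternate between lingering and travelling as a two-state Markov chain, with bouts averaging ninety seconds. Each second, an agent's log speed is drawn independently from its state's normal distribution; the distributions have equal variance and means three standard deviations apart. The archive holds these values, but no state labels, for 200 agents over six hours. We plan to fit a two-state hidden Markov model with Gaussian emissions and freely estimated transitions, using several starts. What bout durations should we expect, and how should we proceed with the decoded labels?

A mean bout of ninety seconds implies a switching probability of about 1/90 per second, taking that mean to apply to both states. Durations are then geometric, with a median near 62 seconds, about a tenth lasting ten seconds or less, and about one in twenty exceeding 270 seconds. Six hours gives roughly 240 bouts per agent, or 48,000 overall, which is ample for estimating the parameters.

The usual worry with a hidden Markov model is that it imposes geometric durations and conditionally independent Gaussian observations on behaviour that has neither. Here the simulator generates exactly that structure, so a model fitted to log speed, with each agent as its own sequence, is correctly specified. Several starts address local optima, and the lower fitted mean identifies lingering.

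Overlap between the distributions is the next concern. A midpoint threshold would misclassify about 7% of seconds and shatter long bouts, but the model pools evidence over time. Each observation contributes an average log-likelihood ratio of 4.5 in favour of its true state, while inserting a bout costs about 9 for its two transitions. Spurious bouts will therefore be rare, and most boundaries will fall within a second or so of the truth. Real bouts of one or two seconds, about 2% of the total, will often be missed. Each miss merges its neighbours, lengthening the decoded mean by a few percent overall, although the fitted transition probabilities do not depend on those hard labels. Truncation at the ends of the recordings affects only two of about 240 bouts per agent.

The fitted mean durations should be close to ninety seconds, with decoded means slightly longer. The remaining error poses little risk to a supporting annotation, so the fit can go ahead as planned and the Viterbi labels can be used as they are.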